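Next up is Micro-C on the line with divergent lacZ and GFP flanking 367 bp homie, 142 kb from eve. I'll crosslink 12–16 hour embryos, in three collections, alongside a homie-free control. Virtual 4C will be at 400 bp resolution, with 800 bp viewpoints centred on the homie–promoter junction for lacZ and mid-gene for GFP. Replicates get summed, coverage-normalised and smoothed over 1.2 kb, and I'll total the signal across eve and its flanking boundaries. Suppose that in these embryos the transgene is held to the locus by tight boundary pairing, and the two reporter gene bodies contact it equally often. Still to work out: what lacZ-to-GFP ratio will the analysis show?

Your two viewpoints sample different kinds of DNA. An 800 bp window centred on the homie–promoter junction extends 400 bp each way, so it can contain all of homie plus the neighbouring promoter nucleosome. The GFP window contains reporter sequence further from the tether.

That would matter little if the whole transgene contacted eve diffusely, but you are assuming tight boundary pairing. Crosslinking fixes the paired protein complexes, MNase cuts the chromatin to roughly nucleosome size, and ligation favours ends held immediately together. Fragments in and beside homie should therefore join the eve boundaries much more often than fragments a kilobase or so away. Your total includes those boundaries, so it credits this anchor signal to lacZ. Coverage normalisation corrects fragment recovery without removing a real contact peak, and smoothing merely spreads it. The homie-free control lacks the peak, so it cannot cancel it either.

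MNase could work in the opposite direction by overdigesting accessible boundary and promoter DNA. To erase the bias, though, it would have to remove the adjacent nucleosomes as well, and those should largely survive a normal digest.

Mapping also matters, because homie has an endogenous copy. Discarding ambiguous reads loses some anchor signal but retains the unique flanks. Assigning them to the transgene could turn ordinary local contacts at eve into apparent long-range ones, further inflating lacZ.

Expect a lacZ-to-GFP ratio clearly above one, plausibly severalfold as a rough estimate, even though the gene bodies contact eve equally. The exact value depends on how sharply contact falls away from homie. Put both viewpoints in uniquely mappable reporter sequence at equal distances from homie, beyond the reach of the smoothing where possible, and score the eve gene body separately from its boundaries. Matched viewpoints should bring the ratio close to one.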